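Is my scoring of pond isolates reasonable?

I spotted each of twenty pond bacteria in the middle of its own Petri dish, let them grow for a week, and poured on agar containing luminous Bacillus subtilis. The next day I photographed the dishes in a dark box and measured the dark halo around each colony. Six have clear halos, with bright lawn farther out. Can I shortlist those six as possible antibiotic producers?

Score the halos as you have done, and shortlist all six. Agar overlays cause trouble when an instrument adds up all the light from a well. Cells beyond the reach of a poorly diffusing antibiotic then keep glowing at the rim and conceal the dark centre, so the reporter should be added in broth. Your photographs record where the light comes from, which means the bright outer lawn cannot conceal a halo. Keep your overlay, repeat the positives beside a known nonproducer, and follow them up as usual.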